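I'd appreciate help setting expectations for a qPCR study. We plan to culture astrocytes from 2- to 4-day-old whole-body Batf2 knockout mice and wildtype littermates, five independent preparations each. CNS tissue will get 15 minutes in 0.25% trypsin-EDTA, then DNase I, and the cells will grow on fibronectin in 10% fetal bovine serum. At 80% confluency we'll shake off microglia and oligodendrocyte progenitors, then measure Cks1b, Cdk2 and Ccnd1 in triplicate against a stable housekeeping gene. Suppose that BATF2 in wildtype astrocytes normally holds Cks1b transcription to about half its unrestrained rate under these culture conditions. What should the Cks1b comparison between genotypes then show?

Your qPCR measures steady-state mRNA, which reflects the transcription rate divided by the decay rate. If BATF2 halves Cks1b transcription and decay is unchanged, removing it should double the transcript. Days in culture give ample time to reach that level, and any brief response to trypsin will have faded.

One thing I considered is that these astrocytes developed in animals lacking BATF2 everywhere, so altered immune or other signals might have left a mark on them. To change your expectation, that mark would need to survive dissociation and several divisions in shared medium, and still shift Cks1b by something approaching twofold. That seems unlikely for cells from unchallenged neonatal littermates, whose proliferation genes will be governed mainly by their current serum and density. It limits how firmly this comparison alone could prove a cell-autonomous mechanism, but it gives little reason to predict a different result.

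I also considered that Cks1b follows the cell cycle, so a culture harvested more crowded could show less of it regardless of genotype. It would take a substantial mismatch in the cycling fraction to hide a doubling. Shaking both genotypes at 80% confluency should keep that small, provided you also match the time from the shake and last feed to harvest. If the knockout cells cycle somewhat more, that could add a little to the difference.

You should expect Cks1b mRNA to be about twofold higher in knockout astrocytes than in wildtype. With near-perfect amplification efficiency, that is a normalised Ct about one cycle lower, or a ΔΔCt near −1 with wildtype as the calibrator. Five preparations per genotype should resolve this if their scatter is roughly 0.3 to 0.4 cycles. Cdk2 and Ccnd1 may rise as well, but your assumption doesn't fix their values.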